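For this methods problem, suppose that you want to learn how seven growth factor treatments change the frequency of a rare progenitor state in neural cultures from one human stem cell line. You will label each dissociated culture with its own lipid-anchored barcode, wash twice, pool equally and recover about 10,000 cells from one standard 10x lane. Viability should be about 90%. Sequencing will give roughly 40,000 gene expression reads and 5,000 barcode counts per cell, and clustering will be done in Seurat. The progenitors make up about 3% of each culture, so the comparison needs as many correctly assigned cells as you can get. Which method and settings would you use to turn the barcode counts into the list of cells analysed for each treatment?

Your limiting number is small. With 10,000 / 7 ≈ 1,430 cells per treatment, you have about 1,430 × 0.03 ≈ 43 progenitors each before removing doublets and damaged cells. Both discarded and misassigned cells therefore matter.

The obvious route is CLR normalisation followed by Seurat's HTODemux at its 0.99 quantile. Would it waste cells here? At 5,000 barcode counts per cell, shallow sampling is not the problem, and equal pooling gives every tag a substantial positive population. Good viability and two washes should also limit free barcode.

However, washing cannot prevent lipid tags from transferring after pooling, and deeper sequencing counts that background along with the signal. Larger cells tend to pick up more of both. A single cutoff per tag can therefore call strongly labelled singlets doublets and weakly labelled cells negative. Lowering it rescues negatives but creates more false doublets, so you could end up with fewer usable cells. If your progenitors differ in size or labelling, those losses could also bias their frequency.

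That favours a model in which expected contamination depends on each cell's total barcode count. deMULTIplex2 does this, accounting for both ambient and cell-bound contamination, and its calls can go straight into Seurat metadata.

I would run its demultiplexTags function on the raw UMI counts for your seven tags, restricted to cell-containing droplets called from gene expression. Keep the default initial cosine cutoff of 0.5 and posterior cutoff of 0.5, and retain cells positive for exactly one tag that pass RNA quality control. Cluster all treatments together, then divide progenitors by assigned singlets for each treatment.

As one precaution, check whether progenitors are overrepresented among the rejected cells before discarding them. I am fairly confident you will keep at least as many correctly assigned cells as with HTODemux, though the gain may be small if labelling is very clean.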